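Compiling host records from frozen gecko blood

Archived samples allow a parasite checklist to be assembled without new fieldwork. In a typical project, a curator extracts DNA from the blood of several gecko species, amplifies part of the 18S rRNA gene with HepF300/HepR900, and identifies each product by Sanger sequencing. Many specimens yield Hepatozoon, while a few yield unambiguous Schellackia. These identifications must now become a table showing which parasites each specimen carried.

A Schellackia sequence fills only the Schellackia column. Leave Hepatozoon status open, however tidy the trace. This primer pair preferentially copies eimeriorinids, including Schellackia, and their product can swamp that of the intended target. Assigning one parasite per specimen therefore loses both Hepatozoon records and co-infections.

Complete each open entry by hemogregarine-specific PCR or melt-curve qPCR, reserving "not detected" for a negative result. An archived slide showing gamonts also confirms hemogregarines, whereas a blank slide settles nothing. The strength of the preference is unmeasured, so test prepared template mixtures if co-infection matters to the checklist.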